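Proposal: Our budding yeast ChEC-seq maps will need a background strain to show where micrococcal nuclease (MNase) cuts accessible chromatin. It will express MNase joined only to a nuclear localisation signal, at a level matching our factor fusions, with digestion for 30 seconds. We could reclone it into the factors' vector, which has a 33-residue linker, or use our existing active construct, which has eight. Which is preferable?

Review: A short connection made me pause, because a reporter that must make a contact of its own can stay silent while its partner is bound. In factor fusions, going from 33 residues to eight can eliminate cleavage, probably because the bound protein anchors MNase too far from the DNA. An occupied site then looks empty.

That failure needs an anchor, and this control has none. The localisation signal delivers the enzyme to the nucleus, where it diffuses to whatever DNA is exposed. There is no gap for the linker to bridge, and no factor binding to go unreported.

Use the existing construct. Digest for the same 30 seconds, normalise its counts in the same way as those of the fusions, and subtract it as usual.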